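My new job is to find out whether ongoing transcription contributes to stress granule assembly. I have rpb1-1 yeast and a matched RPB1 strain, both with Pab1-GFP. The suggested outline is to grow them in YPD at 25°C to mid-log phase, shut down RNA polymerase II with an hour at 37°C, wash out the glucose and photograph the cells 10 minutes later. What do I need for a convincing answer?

Above all, I need RPB1 cells that still make granules after the same treatment. Sixty minutes at 37°C inhibits this response without any polymerase mutation, so nearly empty rpb1-1 cells would tell me little about transcription.

I'll begin with RPB1 alone, warmed for 0, 10 or 60 minutes, then starved for 10 or 30, with fed samples alongside. I can't assume the extra starvation will bring granules back. I'll measure any recovery against unwarmed cells at 10 minutes, because their granules will be starting to fade by 30.

If the hour leaves counts low throughout, I'll use 10 minutes in medium already at 37°C. That exposes a granule defect in esa1-L254P, but I need evidence of shutoff in my own strain. I'll follow a short-lived transcript by RT-qPCR against equally warmed RPB1 cells. I also need to see granules in rpb1-1 kept at 25°C.

I'll book the microscope for the wild-type pilot first and hold off on the mutant until I have a usable shift.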